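How can one compound become two of equal mass? When protected amino acid esters are heated to attach radioactive fluorine, base can convert some into their mirror images. Even supplying the fluoride with a neutral salt helps little, probably because it flushes base from the trapping cartridge. In general, labelling conditions can act on more of a molecule than intended.

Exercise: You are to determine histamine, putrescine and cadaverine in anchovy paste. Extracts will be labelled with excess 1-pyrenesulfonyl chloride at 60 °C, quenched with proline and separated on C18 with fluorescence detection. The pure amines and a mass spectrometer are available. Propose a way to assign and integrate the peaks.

Solution: The ester has a vulnerable stereocentre, and histamine has a reactive imidazole ring, whose tautomers probably give different labelled isomers. Assigning one peak per amine would discard histamine signal and might inflate cadaverine. Radiochemists need one particular isomer and must prevent the change, but you need only count everything.

Fully labelled histamine shows excimer (paired-pyrene) emission and can give three widely separated peaks, while each linear amine gives one. Run every amine separately against a reagent blank. Accept histamine peaks that grow with concentration, emit near 486 nm and show the doubly labelled ion near m/z 640. Bring the last, just after cadaverine, to a resolution of at least 1.5, and total the areas in standards and samples alike.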